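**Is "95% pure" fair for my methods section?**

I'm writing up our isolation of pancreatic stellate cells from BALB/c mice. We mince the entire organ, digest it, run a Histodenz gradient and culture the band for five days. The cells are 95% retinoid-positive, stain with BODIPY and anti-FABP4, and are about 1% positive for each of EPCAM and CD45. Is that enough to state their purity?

Mincing the entire organ includes its mesothelial covering. Those cells can co-purify and escape every check you list, making up perhaps a third of the culture. Evidence for that figure is sparse, so measure yours.

On day five, co-stain for GPM6A (mesothelium) and SCA1 (fibroblasts), counting each over all nucleated cells. Compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells, also excluding CD31 and CD45. Repeat both assays afterwards, and report the counted fractions as your purity.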